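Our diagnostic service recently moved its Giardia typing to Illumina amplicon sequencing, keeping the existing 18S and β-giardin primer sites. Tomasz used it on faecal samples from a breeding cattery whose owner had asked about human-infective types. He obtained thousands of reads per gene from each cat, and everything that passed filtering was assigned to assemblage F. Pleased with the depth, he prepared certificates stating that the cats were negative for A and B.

Change the certificates to "F detected, zoonotic status undetermined" until an assay capable of finding B alongside F has worked. The sequencer reads only what the PCR supplies, and both of these PCRs can leave B behind. Extra depth helps with rare products, but a poorly amplified assemblage can still be absent or fall below the filter at both genes.

Tomasz should add glutamate dehydrogenase for every cat and consider assemblage-specific reactions. Little can be assumed about his particular primers, so he should also put F DNA spiked with minor amounts of A or B through the entire workflow, including filtering. That will show which assays recover them.

He should then combine the findings across loci. Reproducible A or B anywhere makes a cat positive, provided the controls exclude contamination and misassigned reads. A certificate can say "none detected" when assays that recover both have succeeded on that cat's sample. If they fail, the provisional wording stands. The owner should be told how many cats remain unresolved and that the positive count is a lower bound.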